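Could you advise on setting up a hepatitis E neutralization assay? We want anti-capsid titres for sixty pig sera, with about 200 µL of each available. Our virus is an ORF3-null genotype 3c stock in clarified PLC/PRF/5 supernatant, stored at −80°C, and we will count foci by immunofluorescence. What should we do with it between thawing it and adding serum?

Your assay needs something added from outside to touch a surface that may be covered. When a covering blocks the way, the signal reports access more than amount. Tadpole tails show this well: their stiff central rod stains readily for RNA when freshly cut, but weakly once healing seals it, even though RNA is there.

For you the seal is a host membrane over the capsid, and it will make positive pigs look negative. You might expect an ORF3 knockout to be naked, but it is a peculiarity of PLC/PRF/5 cells that they release it enveloped, at nearly wild-type RNA levels. It needs stripping just as wild type does.

Add one volume of 10% sodium deoxycholate to nine of supernatant and leave it for 2 hours at 37°C. Spin in a 50 kDa ultrafiltration unit at about 3,300 × g for 10 minutes, keep the retained virus, and titrate it afresh. Before spending your samples, confirm with known positive and negative sera, against treated and mock-treated virus, that stripping reveals dose-dependent neutralization.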